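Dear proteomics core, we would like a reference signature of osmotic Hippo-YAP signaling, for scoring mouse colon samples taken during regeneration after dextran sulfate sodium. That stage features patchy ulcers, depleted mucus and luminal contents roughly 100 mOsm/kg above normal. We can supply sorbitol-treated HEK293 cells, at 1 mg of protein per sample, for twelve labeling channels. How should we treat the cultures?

A reference transfers only if it captures the state you will search for. Turning up a stress can change which kinases dominate, so a signature collected at one intensity may point backward at another.

Most sorbitol protocols call for 0.2 to 0.5 M, which increases YAP phosphorylation. Your tissue's shift amounts to about 0.1 M, where OXSR1 can restrain the Hippo kinases, so that phosphorylation drops and target genes rise. With a conventional reference, a responding colon might score as unresponsive, or even negatively.

Please prepare cells at 0.1 M for 20 minutes. Add 1.11 mL of 1 M sorbitol made in medium to each 10 mL dish, and the same volume of plain medium to controls. Not every group gets the same result, so before using instrument time, blot a pilot at 0, 0.05, 0.1, 0.2 and 0.4 M, all equally dense. Look for reduced phospho-S127 and phospho-S381 relative to total YAP at 0.1 M. If that holds, send six control samples and six at that dose.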